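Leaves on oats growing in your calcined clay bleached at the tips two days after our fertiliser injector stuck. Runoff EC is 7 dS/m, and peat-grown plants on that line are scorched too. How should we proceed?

Take the injector out of service and leach the pots with plain water today. Runoff at 7 dS/m, with scorching in both substrates on the same line, points to fertiliser salt injury, so the clay is unlikely to be at fault and shouldn't need replacing.

Flush the line first and check that its EC matches your source water. Rinse any feed off the leaves, then apply two to three container volumes of water slowly, in several passes, letting the pots drain freely with no saucers. Aim for runoff below about 2 dS/m, or within about 0.5 of your source water if that is already salty. Test again the next morning and repeat if needed, because calcined clay holds solution inside its granules and EC can rebound. Leach the peat too, but let it drain well between rounds, as it waterlogs more easily.

For the next few days, keep the pots moist, since drying concentrates the remaining salt, and provide shade if it is hot. Once EC stays down, resume feeding at half strength, hand mixed if necessary, and return to full strength after about a week of healthy growth. Don't leave the oats on plain water for long, as the clay supplies little nitrogen. Before reconnecting the injector, repair it and verify the dilution by measuring EC at an emitter. A daily check there, or an inline alarm, will catch a repeat early.

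The bleached tips won't turn green again, so judge recovery by the new leaves over seven to ten days. Marking the edge of the damage on a few leaves makes any spread easy to see. If plants keep declining, inspect the roots. Firm, pale roots should recover, whereas plants with mostly soft, brown roots are best replaced.

If these oats are experimental, record the incident and leach all treatments alike. Resow if you are measuring nutrition, salinity or early growth, because the exposure could affect those results even after the plants look well.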